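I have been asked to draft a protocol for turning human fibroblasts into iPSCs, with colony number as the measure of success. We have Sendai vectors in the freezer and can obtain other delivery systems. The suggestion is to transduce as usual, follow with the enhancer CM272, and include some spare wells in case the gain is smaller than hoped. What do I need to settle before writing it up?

I should write the Sendai protocol without CM272. Giving the drug to these cells after Sendai transduction wipes out the colonies, so my spare wells would only use up more cells and medium.

I can see why the suggestion appeals. CM272 about triples the yield with inducible lentivirus, and episomal reprogramming benefits as well. But I have to pick the additive and vector as a pair. Sendai depends on RNA replication, and the interferon response that CM272 induces is the likely obstacle.

If the group really wants the drug, my next question is whether integration is acceptable. If it is, I will transduce with doxycycline-inducible lentivirus, treat with 200 nM CM272 for 48 hours, and then start induction. If it is not, I will transfect episomal plasmids and treat afterwards, borrowing the lentiviral dose and duration as a first setting to adjust.

Neither option is established as better than untreated Sendai, and we already have those vectors. My draft will specify Sendai alone, with the other two routes in an appendix.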